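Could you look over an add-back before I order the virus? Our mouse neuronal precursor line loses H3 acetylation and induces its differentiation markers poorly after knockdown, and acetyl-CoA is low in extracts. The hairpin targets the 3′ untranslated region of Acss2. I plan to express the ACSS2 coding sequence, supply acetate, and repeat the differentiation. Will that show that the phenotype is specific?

Yes, that is the right experiment. ACSS2 plus acetate becomes unreliable when it is asked to cover for lost SLC25A1 or ACLY, because acetyl-CoA from acetate may not substitute for the citrate-derived supply. Your hairpin removes ACSS2 itself, so you are replacing the very enzyme you took away.

Leave the native untranslated region out of the construct so that it escapes silencing. Put empty vector, wild-type ACSS2 and a catalytically inactive version into the knockdown cells, and keep a non-targeting line as your reference. Aim for roughly endogenous expression, and confirm by blot that the two proteins are present at similar levels.

Use the same acetate concentration throughout, counting whatever the medium and serum contribute. Differentiate on your usual schedule, then repeat the acetyl-CoA, histone and marker measurements in independent cultures.

Recovery with wild-type enzyme supports an on-target effect. If the inactive version fails, you can also attribute the rescue to catalytic activity. Go ahead and order the virus.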